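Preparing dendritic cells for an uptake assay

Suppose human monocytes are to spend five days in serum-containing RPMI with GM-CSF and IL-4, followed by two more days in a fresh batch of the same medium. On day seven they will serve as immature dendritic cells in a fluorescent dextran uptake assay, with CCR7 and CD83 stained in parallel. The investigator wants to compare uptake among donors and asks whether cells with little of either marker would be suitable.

The right cytokines for the last two days depend on what the cells are meant to become. When dendritic cells are being matured with TNF-α, continued IL-4 reduces surface CCR7 by half or more and weakens both chemotaxis and T cell stimulation. For that purpose, the differentiation medium is removed and replaced with medium containing GM-CSF and TNF-α but no IL-4.

These cells, however, are wanted in the immature state and receive no maturation stimulus. IL-4 belongs in such cultures. Low CCR7 and low CD83 are the expected phenotype, and immature cells are the appropriate ones for studying antigen capture.

The ordinary procedure therefore applies. Renew both GM-CSF and IL-4 on day five, and harvest gently on day seven. Incubate equal numbers of cells with fluorescent dextran at 37 °C and on ice, then wash them in cold buffer and measure fluorescence in live cells. Subtract the signal on ice, which represents surface binding, from the signal at 37 °C. Accept the preparations with little CCR7 or CD83, and compare donors on this corrected uptake.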